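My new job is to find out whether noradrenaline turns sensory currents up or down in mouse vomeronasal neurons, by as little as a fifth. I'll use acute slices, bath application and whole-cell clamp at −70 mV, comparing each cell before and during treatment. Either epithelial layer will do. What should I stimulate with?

I'm looking for a proportional shift in a response whose size I get to choose. Against a fixed noise level, such a shift is only visible if the starting response is large enough.

Urine at 1:100 would give me 2–4 pA. A fifth of that is under 1 pA, so I could miss real modulation in either direction.

I'll use 10 nM 17β-estradiol 3,17-disulfate (E1050) and plan around 500 pA, where a fifth is 100 pA. Why it gives so much more is unexplained, and the evidence is narrow enough that I must confirm it in our mice. Responders are scarce, about 12% at best, so I'll book screening days and stay in the apical layer. In each responder I'll repeat 5 s pulses until I know the drift, apply noradrenaline, wash it out, and normalise to that cell's control peaks.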